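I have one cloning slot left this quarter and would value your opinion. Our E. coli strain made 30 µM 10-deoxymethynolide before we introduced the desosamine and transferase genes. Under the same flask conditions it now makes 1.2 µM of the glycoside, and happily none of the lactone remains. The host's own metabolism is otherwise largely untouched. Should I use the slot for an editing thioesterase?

Use it to delete rmlC, wecDE and, if present, vioAB, keeping rmlA and rmlB. The deleted routes compete for desosamine's precursor, and removing them can boost titre upwards of tenfold even with no lactone remaining. Complete conversion hides your real loss: glycoside plus lactone, divided by the original lactone output, is 1.2/30, or 0.04. That suggests about 25-fold room, whereas a thioesterase typically offers under twofold. The evidence is narrow and recovery is not guaranteed, so check glycoside titre against the parent in triplicate, diluting samples enough to stay in range.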